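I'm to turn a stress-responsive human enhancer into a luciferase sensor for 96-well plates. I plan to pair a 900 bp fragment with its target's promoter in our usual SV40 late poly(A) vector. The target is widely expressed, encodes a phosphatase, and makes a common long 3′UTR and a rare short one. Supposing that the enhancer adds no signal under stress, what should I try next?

I'd be measuring the end of a production line after swapping one stage for a nearly perfect version. Any control that works by relieving a bottleneck disappears once the bottleneck is gone. The rare short isoform hints that proximal cleavage is such a bottleneck, and SV40 removes it. I could abandon a usable enhancer because my vector had erased its response.

In a few known cases, enhancers yield more mature mRNA by improving cleavage, without extra transcription. So next I'll replace SV40 entirely with about 100 bp spanning the proximal site, keeping the native promoter. I'll compare both endings, with and without enhancer, at equimolar doses, in stressed and resting cells. If processing is responsible, the enhancer should brighten the proximal version and reduce its read-through. Before claiming that the sensor reflects the gene, I'll perturb the endogenous enhancer and measure isoforms and total mRNA.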